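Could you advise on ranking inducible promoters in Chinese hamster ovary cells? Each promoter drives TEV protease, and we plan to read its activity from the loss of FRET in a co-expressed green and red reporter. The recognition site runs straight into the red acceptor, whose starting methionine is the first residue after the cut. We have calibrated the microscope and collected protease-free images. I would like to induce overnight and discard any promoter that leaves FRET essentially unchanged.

The customary reading equates unchanged FRET with absent protease, but your reporter could stay nearly intact under a perfectly good promoter. An adjoining folded domain can slow cleavage so much that most substrate survives the night. Methionine after the cut, although tolerated in vitro, may slow it roughly another tenfold.

Repair the reporter before screening. Put glycine back after the cut, and follow it with about ten residues of charged spacer, for example a FLAG epitope. This can make cleavage almost complete without sacrificing the released acceptor.

Next, titrate a constitutive protease plasmid against both reporters. Correct single-cell efficiencies for bleed-through and direct acceptor excitation, and estimate cleavage as 1 − E(with protease)/E(without protease). Compare the reporters at one subsaturating dose. Proceed when modest protease gives nearly complete, uniform cleavage and a calibrated green-to-red ratio near one. Do this validation even if time is short, because the supporting evidence is confined to a few HeLa reporters.

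Finally, rank the promoters under conditions below saturation, or the strong ones will look identical.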